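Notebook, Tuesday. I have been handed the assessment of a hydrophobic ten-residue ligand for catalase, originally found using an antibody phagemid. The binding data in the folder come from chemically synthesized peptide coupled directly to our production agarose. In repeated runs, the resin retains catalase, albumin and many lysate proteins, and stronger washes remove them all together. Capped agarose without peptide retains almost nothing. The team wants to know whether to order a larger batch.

I will advise against the order and report the ligand as nonselective on this resin. I would hold off if the background came from phage carrying the peptide on a long tagged linker, since that pairing can be sticky despite clean controls and warrants a retest on three alanines. These measurements, however, used synthetic peptide on the final support, with no phagemid linker present. Recloning could not change them. The clean capped agarose points to the coupled peptide as the source, so I will move on to the next candidate.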